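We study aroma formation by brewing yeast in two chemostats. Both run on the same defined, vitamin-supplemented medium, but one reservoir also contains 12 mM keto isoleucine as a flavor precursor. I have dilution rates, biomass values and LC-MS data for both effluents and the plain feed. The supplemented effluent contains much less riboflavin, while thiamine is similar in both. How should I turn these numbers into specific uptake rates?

Most people would subtract both effluents from the plain feed, but that could exaggerate uptake. Keto isoleucine can deplete riboflavin in the reservoir, possibly by over half, while thiamine persists despite forming adducts. This is unconfirmed for yeast medium, so measure both finished feeds, fresh and aged, against a labeled standard. Use each chemostat's own inlet in q = D × (Cin − Cout)/X, where D is dilution rate and X is biomass. Subtract any loss seen without cells under vessel conditions. If the feeds differ, equalize riboflavin and rerun before crediting the yeast.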